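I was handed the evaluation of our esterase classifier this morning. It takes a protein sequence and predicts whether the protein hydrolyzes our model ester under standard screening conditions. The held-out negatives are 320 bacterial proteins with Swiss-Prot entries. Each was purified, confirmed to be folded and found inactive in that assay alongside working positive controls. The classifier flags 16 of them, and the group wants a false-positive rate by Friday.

The obvious move is to divide the flagged negatives by all the negatives. Before doing that, I should ask how these proteins earned their label.

That division can mislead when "negative" only means that a database entry has no EC number or catalytic-activity annotation. Even a thoroughly annotated entry may mention catalysis only in its name, family or Gene Ontology terms, so correct predictions get counted as errors. With such a set, I would grade the entries by their other annotations and compare predictions across the grades.

My 320 were labeled at the bench, however. They were folded, the controls worked, and the assay measured exactly the activity that the classifier predicts. Empty database fields played no part in the labels, so there is no reason for an annotation audit.

I will go ahead with 16/320, which is 5%, and attach a 95% Wilson interval of about 3% to 8%. My note to the group will state the cutoff and assay conditions and treat the 16 calls as model errors.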